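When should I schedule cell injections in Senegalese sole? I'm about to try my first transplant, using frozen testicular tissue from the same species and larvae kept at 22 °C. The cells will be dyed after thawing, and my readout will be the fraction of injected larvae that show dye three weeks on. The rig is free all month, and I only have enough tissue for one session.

Most people would reach for the youngest larvae that can take a needle, but in sole that wastes much of your tissue. Aim for the onset of metamorphosis. In your tanks, it will come about 10 days after hatching, when the fish measure around 5.2 mm. Expect dye in roughly a quarter of them at your readout, more than double what day 6, 16 or 20 gives. Nobody has pinned down how wide the window is, so keep close to onset. Book day 10 and inject about five larvae for each positive you need.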